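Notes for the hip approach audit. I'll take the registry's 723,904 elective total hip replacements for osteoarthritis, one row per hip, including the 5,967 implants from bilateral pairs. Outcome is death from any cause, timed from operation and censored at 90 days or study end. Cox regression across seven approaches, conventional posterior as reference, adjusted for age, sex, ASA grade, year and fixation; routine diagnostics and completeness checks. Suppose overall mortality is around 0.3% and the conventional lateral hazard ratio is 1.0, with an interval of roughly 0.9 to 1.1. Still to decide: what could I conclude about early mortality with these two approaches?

Let's start with the scale. A mortality of 0.3% in 723,904 hips gives roughly 2,200 deaths, and we want to know what else differs between the lateral and posterior groups.

One possibility is their share of bilateral patients, whose deaths can be counted twice. That error wouldn't cancel if one approach attracted more of them. But 5,967 implants make up only 0.8% of rows, or about 3,000 people. At the overall rate, we get roughly nine duplicated deaths. Even if we triple that and put them all in one group with, say, 700 deaths, the ratio moves by only about 4%. Realistically they are spread across approaches, so the shift is nearer 1% or less. Keeping one row per patient would barely alter the estimate or interval.

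The groups could also differ in frailty or hospital care beyond what we adjust for. However, approach largely follows surgeon habit, everyone is having elective surgery for osteoarthritis, and we account for age, sex, ASA grade, year and fixation. To hide a 20% effect, we would need something like an unmeasured factor that doubles mortality and differs in prevalence by over 20 percentage points, in just the offsetting direction. That seems unlikely, though smaller residual confounding is possible.

We can conclude that adjusted 90-day mortality is similar for the conventional lateral and posterior approaches. The interval is compatible with about 10% either way, or roughly three deaths per 10,000 operations. As an observational finding, this gives us no early-mortality reason to prefer either.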